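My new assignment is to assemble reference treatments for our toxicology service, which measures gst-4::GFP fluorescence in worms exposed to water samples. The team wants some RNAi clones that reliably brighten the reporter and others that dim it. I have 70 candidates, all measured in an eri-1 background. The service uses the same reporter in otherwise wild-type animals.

A reference treatment is useless if its direction is wrong, and I only know these directions in eri-1. Picking the largest effects would protect me if shrinkage were the only risk. However, eri-1 allows deeper depletion and more silencing in neurons, and either might change which way the reporter moves. I should expect many fainter responses and allow for a few opposite ones, even among my best candidates. Evidence for such flips is slim and concerns dye uptake, so I must find out whether this reporter shows them.

I will image stage-matched animals of both backgrounds together, compute log2(clone / same-background empty vector), and test in both directions. When a clone's two confidence intervals sit on opposite sides of zero, it goes on a separate list for a fresh repeat and a look for sick or stunted worms.

For confirmed flips, I will dilute the clone with empty-vector bacteria in eri-1. A switch to the wild-type direction suggests depth; otherwise I will try tissue-restricted RNAi. The panel will use only clones verified in the service strain.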